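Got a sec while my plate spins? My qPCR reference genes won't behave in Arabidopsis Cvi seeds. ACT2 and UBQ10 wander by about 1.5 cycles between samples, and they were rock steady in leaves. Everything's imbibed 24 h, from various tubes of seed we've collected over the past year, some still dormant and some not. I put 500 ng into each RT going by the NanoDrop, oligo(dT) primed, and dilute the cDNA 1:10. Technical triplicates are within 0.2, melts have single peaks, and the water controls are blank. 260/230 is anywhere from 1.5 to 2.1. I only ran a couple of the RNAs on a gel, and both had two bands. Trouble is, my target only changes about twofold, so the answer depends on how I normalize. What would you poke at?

I'd suspect the references themselves. At 24 h, non-dormant seeds are heading for germination while dormant ones aren't, and ACT2 in particular rises with growth. Sort your Cqs by dormancy and seed age, then by 260/230. Grouping by dormancy, or a changing gap between the two genes, usually points to biology.

Try references that hold up better in seeds, such as At1g13320 (PP2AA3), At4g34270 (TIP41-like) and At4g12590. Test them across all your lots, check them with geNorm or NormFinder, and use the geometric mean of the best two or three.

If both current genes run late in the low 260/230 samples, carryover may be inflating the NanoDrop reading or inhibiting the reactions. Requantify by Qubit and run a further fivefold cDNA dilution from a clean and a dirty sample. A shift clearly below 2.3 cycles means PCR inhibition. Reprecipitate dirty RNAs with LiCl and repeat the RT.

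Run the remaining RNAs on a gel too, since older seed can have fragmented RNA, which oligo(dT) priming penalizes. Months of warm, dry storage may be enough even in seed that germinates fully, so check whether integrity tracks dormancy. If some smear, remake all the cDNAs with random hexamers included.

I'd believe the twofold change once it holds against each validated reference in at least three independent lots per state.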